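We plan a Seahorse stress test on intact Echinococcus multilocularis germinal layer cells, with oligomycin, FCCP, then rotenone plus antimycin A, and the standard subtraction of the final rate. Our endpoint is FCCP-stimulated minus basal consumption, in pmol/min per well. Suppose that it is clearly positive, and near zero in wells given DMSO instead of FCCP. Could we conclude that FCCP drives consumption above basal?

Best answer: You are using an inhibitor to set a zero, which misleads if the inhibitor fails and the answer depends on that zero. These cells can be unresponsive to rotenone plus antimycin A, for unknown reasons, while responding to FCCP. Subtracting the residual as non-mitochondrial then leaves a tiny basal rate and unstable ratios.

Your endpoint, however, is a difference within one well. The same residual comes off both terms, so (FCCP − residual) − (basal − residual) is simply FCCP − basal, whatever the inhibitors do. Yes, your conclusion would hold. Run the test as planned and report that difference beside the DMSO value.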